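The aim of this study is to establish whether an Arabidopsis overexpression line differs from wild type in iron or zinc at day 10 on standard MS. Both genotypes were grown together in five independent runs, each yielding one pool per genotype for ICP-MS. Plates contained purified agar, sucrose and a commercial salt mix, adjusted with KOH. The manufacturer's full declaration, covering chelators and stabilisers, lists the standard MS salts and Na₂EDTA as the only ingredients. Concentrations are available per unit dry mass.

The natural first choice is a genotype comparison paired by run, and we will use it. That approach can mislead when a commercial mix contains citrate, as one does at 50 µM. Citrate is foreign to the standard formula and can diminish seedling iron and generate zinc differences between genotypes, which pairing would not remove. Where it is present or the composition is unknown, the remedy is to prepare MS from individual salts and treat citrate as its own factor. Here the complete declaration excludes it, and nothing else in the plates supplies it, so no further media are required.

For each metal, we will calculate the log of the overexpressor-to-wild-type ratio within each run. We will test the mean of the five values against zero with a two-sided t-test, then back-transform the mean and its 95% confidence interval. Holm's correction will account for testing two metals.

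The report will give the product, lot and declared composition. Its conclusions will apply to ten-day-old seedlings on this medium.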